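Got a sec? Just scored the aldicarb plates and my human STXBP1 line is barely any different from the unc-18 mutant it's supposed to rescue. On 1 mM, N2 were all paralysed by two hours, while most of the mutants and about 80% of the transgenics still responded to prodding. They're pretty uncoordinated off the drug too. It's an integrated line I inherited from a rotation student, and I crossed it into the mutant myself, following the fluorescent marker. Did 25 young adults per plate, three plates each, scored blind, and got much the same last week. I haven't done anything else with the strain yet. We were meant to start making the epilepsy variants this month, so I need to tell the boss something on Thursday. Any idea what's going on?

My bet is that the line isn't making enough functional STXBP1. Human STXBP1 can rescue unc-18, and your repeatable result plus the uncoordinated movement points to the strain rather than the assay.

The marker only tells you the array is there. STXBP1 could be silenced or poorly expressed, or the construct could have an unsuitable promoter or 3' UTR, or a mutation. Less likely, the integration site or overexpression is itself harmful.

Before Thursday, check whether the student ever saw rescue, send the plasmid for whole-plasmid sequencing, and PCR the coding region from your worms. Run RT-PCR with a no-RT control, or a western with brain lysate as a positive, on both the original and crossed lines. The western tells you more, since a transcript doesn't guarantee enough protein. Expression only in the original suggests silencing, while none in either suggests a bad construct or integrant. If the original is uncoordinated in a wild-type background, outcross it or lower the dose.

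Meanwhile, inject sequence-verified STXBP1 under the unc-18 promoter at about 10 to 20 ng/µl, with worm unc-18 as a parallel control, and score movement in three mutant lines each. If only the worm gene rescues, optimise the codons and add introns.

Tell the boss that the inherited line doesn't rescue and the variants should wait for one that does. I'd start a single-copy knock-in now, allowing six to eight weeks, since you'll need matched expression to compare variants anyway. A human cDNA between the native promoter and 3' UTR can act like a null even when the protein can substitute, so consider the unc-18 promoter, GFP::T2A, STXBP1 and the unc-54 3' UTR, with the selection cassette left downstream. That layout may not suit every gene, so confirm rescue first.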